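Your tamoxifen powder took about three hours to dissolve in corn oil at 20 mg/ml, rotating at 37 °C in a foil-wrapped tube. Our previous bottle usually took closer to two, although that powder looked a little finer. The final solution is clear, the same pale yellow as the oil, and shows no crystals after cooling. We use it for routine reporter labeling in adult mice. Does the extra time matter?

No, the extra hour doesn't matter. Coarser powder dissolves more slowly, and three hours at 37 °C protected from light is well within normal practice. A clear solution with no crystals after cooling is what you want, so use it at your usual dose.

If you store it cold, warm it and check that it's still clear before injecting. To speed up the next batch, prewarm the oil and vortex occasionally to break up clumps.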